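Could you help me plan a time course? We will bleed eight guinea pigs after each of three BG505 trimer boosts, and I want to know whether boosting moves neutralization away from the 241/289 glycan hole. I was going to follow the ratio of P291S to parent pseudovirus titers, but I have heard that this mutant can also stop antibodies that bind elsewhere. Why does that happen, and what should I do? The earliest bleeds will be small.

It does happen: P291S abolishes neutralization by at least one guinea pig lineage that binds the adjacent C3/V4 region. The cause has not been settled. The new glycan might obstruct binding, or losing the proline might remove a contact or alter local folding. Whichever applies, a shift from hole antibodies to these C3/V4 antibodies could leave your ratio unchanged.

1. Titrate each bleed against the parent, the separate S241N, P291S and T465N knock-ins, and mutants at 339, 363, 392, 357–360 and 396. This matters most, because it gives different targets a chance to look different.

2. Use duplicates, include VRC01, and investigate any mutant that markedly changes its potency. Score a loss when the titer is below half that bleed's parent titer. These are starting rules whose accuracy has yet to be established.

3. For small P291S-sensitive bleeds, use only the parent, the three knock-ins, N339A and the 357–360 mutant. Loss against S241N with activity surviving both C3 changes supports the hole. Otherwise, withhold that assignment.

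4. Confirm hole footprints, for example by negative-stain electron microscopy, since some fusion-peptide antibodies are also blocked by S241N.

5. Read dependence on glycans 339/392 as support for C3/V4, remembering that not every such plasma needs 392 or 396. Loss at 357–360 or 396 alone means only "C3-region", because C3/465 antibodies suffer too.

6. Within C3-region responses, T465N loss with both other knock-ins largely tolerated favors C3/465, though how well it separates the sites is uncertain. Never use T465N alone, as it also impairs some macaque V1 and gp120/gp41 interface antibodies.

7. Mark bleeds that lose activity against S241N, P291S, N339A and the 357–360 mutant as possibly mixed. Record an isolated P291S loss as "P291S-sensitive, epitope unresolved".

Plot each animal's whole profile across the boosts, and base any claim of redirection on a change in that profile.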